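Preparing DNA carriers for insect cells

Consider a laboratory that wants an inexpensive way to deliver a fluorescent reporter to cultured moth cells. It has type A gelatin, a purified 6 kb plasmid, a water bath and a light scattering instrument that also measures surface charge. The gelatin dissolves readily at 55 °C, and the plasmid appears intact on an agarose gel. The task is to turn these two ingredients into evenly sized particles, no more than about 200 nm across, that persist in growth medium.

Gelatin and DNA associate in water through their opposite charges, a process called complex coacervation. The temperature that suits dissolution, however, is too high for good assembly. Particles formed at 55 °C are typically at least twice as wide, and much more varied, than those formed at 37 °C or even at room temperature. One possible reason is that tight packing depends on helical structure, which gelatin loses above roughly 40 °C.

Begin by dissolving the gelatin at 55 °C in purified water at about pH 6. No salt is needed. Prepare the plasmid at 100 µg/mL, and multiply this by the desired mass ratio to obtain the gelatin concentration. A 40:1 mixture, for example, calls for 4 mg/mL. **Let both solutions reach 37 °C before combining them.** Then pipette the DNA into the same volume of gelatin and vortex for one minute at the highest setting.

Make a series from 20:1 to 100:1, recording diameter, polydispersity index and zeta potential. Near zero charge, particles scarcely repel each other and can form micron-sized clumps. Choose a tested ratio a little above or below that point, ideally giving 150–200 nm and an index of about 0.2. Never assume that the midpoint of two successful ratios will work.

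Once particles exist, heat becomes helpful. Hold them at 55 °C for 30 minutes and at 0 °C for 5 minutes, four times in all. This is thought to gel each complex, and it requires no crosslinker that might react with the plasmid. Verify the benefit by nanoparticle tracking, counting treated and untreated samples before and after four hours in medium at 37 °C. For moth cells, include their growth temperature too. Expect only partial protection.

These conditions rest on limited evidence from porcine gelatin. Screen temperature and ratio again for each new gelatin or buffer, and do not assume that they carry over to desolvation or salt-driven preparations.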